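When testing whether supplied biotin speeds the growth of Staphylococcus aureus, which can make its own, the natural choice is to compare cultures at the 37°C optimum. That choice can hide the benefit. In biotin-depleted Tris minimal succinate medium, 4 nM biotin gives wild-type USA300 JE2 no detectable growth-rate advantage at 37°C. At 30°C, the same supplement cuts the doubling time by about a third. It also helps at 45°C, though less, so the benefit is not specific to cooling.

The reason isn't established. Biotin is needed for fatty acid synthesis, and adjusting the membrane to a different temperature may raise demand for it, although cells might instead make or retain biotin less well away from 37°C. A ΔbioA synthesis mutant limited to 100 pM biotin has much more fluid membranes than the wild type at 37°C and grows especially poorly at 30°C, but this does not prove the membrane explanation.

Run the assay at 30°C, comparing no biotin with 4 nM biotin. A working way to remove background biotin is to stir the autoclaved medium with 0.01% (v/v) streptavidin agarose at 4°C for at least 18 hours, then remove the beads with a sterile 0.2 µm filter before adding any supplements. An overnight culture, washed once and diluted to OD600 0.0001, works as the inoculum. Grow 500 µL per well in a shaken 48-well plate and read every 15 minutes, allowing up to 40 hours because doubling takes hours. Include a ΔbioA mutant if you have one, as it should grow only when supplemented.

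This pattern is known for JE2 at this dose in this medium. Don't assume that it holds for other strains, species, vitamins, media or inoculum sizes, though a temperature below the optimum is the place to start in similar systems. The usual 37°C is still right when your question concerns growth at core body temperature, or when you are testing a synthesis mutant's need for biotin, which persists at the optimum.

Results differ between labs, so check the effect in your own strain and medium. Split one washed, dilute inoculum between 0 and 4 nM biotin at both 30°C and 37°C, in triplicate, and compare doubling times. If you see no difference at 37°C, test at 30°C before concluding that the bacterium gains nothing from supplied biotin.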